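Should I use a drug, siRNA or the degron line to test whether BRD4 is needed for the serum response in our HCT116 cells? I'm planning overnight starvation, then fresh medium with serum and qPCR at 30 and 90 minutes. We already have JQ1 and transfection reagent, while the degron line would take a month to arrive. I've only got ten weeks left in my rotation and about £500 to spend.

Use JQ1. You already have it, and it acts quickly enough to test the serum response without days of BRD4 depletion changing the cells. Skip the degron line, which would cost nearly half your remaining time.

Add 500 nM JQ1 or matched DMSO for the last hour of starvation, and include it in the serum medium too, because it washes out quickly. Measure FOS and EGR1 against unstimulated controls in three independent experiments, with MYC suppression as your check that the drug worked.

JQ1 also inhibits BRD2 and BRD3, so if you see an effect, spend the money on two BRD4 siRNAs and a nontargeting control. Transfect at 10 to 20 nM, stimulate 48 to 72 hours later, and confirm knockdown by western blot, borrowing the antibody if you can.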